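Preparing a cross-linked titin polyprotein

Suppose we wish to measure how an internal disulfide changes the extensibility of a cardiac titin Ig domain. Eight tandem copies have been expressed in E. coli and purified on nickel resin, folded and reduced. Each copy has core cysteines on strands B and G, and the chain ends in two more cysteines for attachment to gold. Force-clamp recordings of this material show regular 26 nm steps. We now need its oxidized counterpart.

The oxidation should include a copper catalyst. Hydrogen peroxide readily joins exposed thiols, but a buried pair can remain mostly reduced after days of treatment, probably because the fold excludes the oxidant. Close spacing of the sulfurs is no guarantee of reaction.

Remove reductants and chelators, particularly EDTA, and incubate the protein overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. Compare aliquots at 4 °C and room temperature, since resistant domains may need warmth. Most pairs should oxidize. Next, apply 20 mM TCEP for 30–60 minutes on ice, which frees the terminal thiols while sparing well-buried bonds. Finish with size exclusion into 10 mM HEPES (pH 7.2), 150 mM NaCl and 1 mM EDTA.

At 100–170 pN, a B–G bond shortens the step to about 6 nm. The oxidized fraction is the number of shortened unfolding steps divided by all unfolding steps, provided the pull also unfolds the reduced domains, which can be stronger. These conditions rest on few constructs and can damage side chains, so check conversion, intact mass and aggregation for each new protein.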